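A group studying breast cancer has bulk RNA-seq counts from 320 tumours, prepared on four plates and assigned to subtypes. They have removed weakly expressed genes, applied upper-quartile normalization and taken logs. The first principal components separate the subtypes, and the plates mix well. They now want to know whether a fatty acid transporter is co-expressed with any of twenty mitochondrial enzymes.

Correlating these values straight away could produce strong false partnerships and miss real ones. Scaling assumes that counts are proportional to library size, and for many genes they are not. A gene whose log count has slope b against the log scaling factor retains slope b−1. Matching residual trends raise a pair's correlation, and opposing trends lower it. This can happen within one plate and behind a clean PCA plot.

The essential step is to test each gene after normalization. Let L be the log total of each sample's filtered raw counts, and calculate every gene's Spearman correlation with L. Without dependence, about 95% should lie within ±2/√n, here ±0.11. Inspect both tails. For each pair A and B, plot both genes against L and compare rAB with the partial correlation, (rAB − rAL·rBL)/√[(1−rAL²)(1−rBL²)]. If dependence is negligible, keep the scaling. Otherwise, correct gene-wise with RUV-III:

1. Within each subtype and plate having at least 12 tumours, average log raw counts separately over the three largest and three smallest libraries. These two pseudo-samples form a set. Build similar sets across plates or purity extremes if that variation is unwanted.
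2. Choose control genes that carry technical variation but little biology, starting with housekeeping genes.
3. Subtract each set's mean from its pseudo-samples. The top k right singular vectors of the resulting matrix form the rows of α.
4. With Y the sample-by-gene log raw counts, Yc its centred control columns and αc the control columns of α, compute W = Yc·αcᵀ(αc·αcᵀ)⁻¹.
5. Correlate genes in Y − Wα, using the smallest k that removes the dependence while preserving subtypes and known co-expression.

If groups cannot be formed, regress each gene on L. Either correction can erase biology confounded with library size. Confirm important pairs on an independent platform, and examine cell composition separately.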